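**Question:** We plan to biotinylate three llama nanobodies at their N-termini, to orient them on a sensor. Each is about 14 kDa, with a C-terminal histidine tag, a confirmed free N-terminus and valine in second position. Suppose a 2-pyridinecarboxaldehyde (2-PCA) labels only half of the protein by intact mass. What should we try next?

**Best answer:** Most people would blame a blocked terminus or a second-position proline, but you have neither.

I'd worry instead about forcing a reaction on molecules with many reactive groups. Slower reactions elsewhere then accumulate products resembling the one you want. Maleimide dyes can do this during long incubations when their target cysteine is blocked, attaching to amines and still giving a responsive probe. Pushing your 2-PCA might likewise improve the apparent yield while misorienting some nanobodies.

Selectivity and stability depend on the protein–reagent pair. On limited evidence, even 2-PCAs can attach persistently outside both the terminus and lysine, so one biotin doesn't establish the site. Screen other 2-PCAs, a triazolecarbaldehyde and an oxazoline on each nanobody, using 100 equivalents at pH 7.5 and 37 °C for 23 hours. Take spectra before and after a day's cold dialysis. If double labeling survives, map the singly labeled fraction by tandem mass spectrometry or drop that reagent.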